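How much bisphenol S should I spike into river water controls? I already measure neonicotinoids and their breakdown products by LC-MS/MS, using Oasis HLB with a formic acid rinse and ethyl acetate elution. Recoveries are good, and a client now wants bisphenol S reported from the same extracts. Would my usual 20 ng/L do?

Choose the sorbent first, because that rinse and eluent can leave you with very little bisphenol S from HLB even when your pesticides recover fully. Support for this is limited and comes from urine, so check your own water. On both HLB and Plexa, run blanks plus three pre-extraction and three post-extraction spikes of everything, using labeled bisphenol S if there is background. Recovery equals 100 × pre-extraction area / post-extraction area. Don't switch blindly, as Plexa can lose polar neutrals such as 5-hydroxy-imidacloprid. Set your spike once you know both sets of recoveries.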